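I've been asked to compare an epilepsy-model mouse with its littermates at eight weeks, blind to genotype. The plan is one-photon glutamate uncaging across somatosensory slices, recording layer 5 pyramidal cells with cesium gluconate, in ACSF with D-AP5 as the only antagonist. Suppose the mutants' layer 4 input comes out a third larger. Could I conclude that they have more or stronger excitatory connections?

What bothers me is that a single flash drives two opposed populations, and I only see what survives their contest. With any such readout, less opposition is indistinguishable from more signal.

The opposition here comes from parvalbumin (PV) interneurons. They fire before the excitatory cells and seem to stop some from firing at all, so ordinary maps fall short, and unequally across layers. Layer 4 appears especially affected. Mutants with weak PV inhibition could give me that extra third with identical excitatory wiring, and I'd have blamed the wrong synapses.

So I couldn't conclude it yet. I need maps with PV cells briefly silenced, and a GABA-A blocker would just give me epileptiform bursts. I'll cross the model to PV-Cre and inject Cre-dependent eNpHR3.0 virus 2–4 weeks before recording. Each cell gets mapped with and without 593 nm light, from 7 ms before to 60 ms after the flash. I'll check for comparable expression and loss of evoked PV spikes in both genotypes. If PV inhibition explains the gap, it should shrink under light. If it persists, I'll count presynaptic spikes under the same illumination before arguing for stronger connections.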